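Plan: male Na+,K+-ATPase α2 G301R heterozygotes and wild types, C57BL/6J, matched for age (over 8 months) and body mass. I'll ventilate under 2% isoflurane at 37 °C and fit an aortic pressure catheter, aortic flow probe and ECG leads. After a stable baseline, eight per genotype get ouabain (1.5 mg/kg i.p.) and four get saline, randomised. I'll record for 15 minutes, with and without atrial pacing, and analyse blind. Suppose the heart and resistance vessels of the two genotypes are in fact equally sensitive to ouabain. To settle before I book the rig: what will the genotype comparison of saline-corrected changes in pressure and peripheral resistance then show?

Equal tissue sensitivity gives equal responses only if exposure is similar. Heterozygotes have less α2 protein, so their skeletal muscle might bind less ouabain and leave more circulating. The dose, however, is about 2–2.5 µmol/kg, against roughly 0.1–0.3 µmol/kg of high-affinity muscle sites. Even halving those sites would free only around 5% of the dose, too little to resolve with eight mice per group. Age and mass are matched, and nothing suggests a genotype difference in peritoneal absorption, so variable uptake should add scatter rather than bias.

Neural control could also differ, because astrocytes express α2. Ouabain enters the brain poorly over 15 minutes, though, and 2% isoflurane blunts autonomic reflexes. Pacing controls heart rate, while saline correction accounts for injection effects and drift. A neural difference large enough to separate the groups is therefore unlikely.

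Under the stated supposition, both genotypes should show similar saline-corrected changes, probably rises in pressure and peripheral resistance, with or without pacing. The genotype-by-treatment interaction should be near zero within sampling error, even if baselines differ. The rig can be booked for the experiment as planned.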